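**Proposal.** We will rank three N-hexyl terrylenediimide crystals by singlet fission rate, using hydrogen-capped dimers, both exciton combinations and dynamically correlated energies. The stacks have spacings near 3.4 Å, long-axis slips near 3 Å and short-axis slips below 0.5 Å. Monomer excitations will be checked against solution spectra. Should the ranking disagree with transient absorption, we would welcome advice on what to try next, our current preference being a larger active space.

**Review.** Poor state energies would ordinarily be the first suspect, but the plan already provides for dynamic correlation. My concern is that the pruned model is validated on an isolated molecule and then used for a property of two. Such a test is blind to any discarded group that acts by lying close to the other molecule.

Here the discarded groups are the hexyl chains, which a long slip with little sideways offset may carry over the adjacent core. If they contribute, the couplings could err in either direction, and a larger active space would consume the budget without restoring the missing atoms.

In similarly stacked perylenediimides, chains that hardly affect excitation energies can change the fission coupling by up to about twofold and reverse the order of packings. Contacts between chain hydrogens and the neighbour's π carbons are probably responsible. The evidence is limited and computational, so for the longer terrylene core this is only a suspicion, though one worth testing first.

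Please inspect the intact dimers and retain each chain through any atoms near the partner's core. Use at least ethyl, since methyl can agree with hydrogen while missing the same contact. Hold the slips, spacing and chain orientation at their crystal values, and compare hydrogen, the longer cap and full hexyl at one economical level. If truncation is at fault, hydrogen and hexyl should give different couplings. In that case, repeat the ranking with the shortest cap that reproduces hexyl.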